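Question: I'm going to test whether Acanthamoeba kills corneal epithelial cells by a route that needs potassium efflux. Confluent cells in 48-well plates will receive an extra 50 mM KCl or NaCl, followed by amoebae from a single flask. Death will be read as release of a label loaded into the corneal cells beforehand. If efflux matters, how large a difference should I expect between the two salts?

Best answer: The usual concern, that dying amoebae will contribute to the signal, doesn't apply when only the host cells are labelled. What makes the difference hard to forecast is that your sole baseline is itself a sizeable treatment.

A control with activity of its own can use up the range in which a specific effect would appear. In cancer pharmacology, a drug carried by a moderately binding antibody may kill cultured cells no better than an untargeted version, despite working better in mice. Probably both kill nonspecifically in the dish before targeting can count.

If extra sodium rescues most of your cells, potassium can rescue only the remainder. You would see a small difference even if efflux were essential, and might abandon a correct idea.

That masking does occur with Entamoeba on intestinal cells, where 50 mM NaCl or choline chloride can prevent most killing, possibly through osmotic effects or by altering potassium channels. For Acanthamoeba it is only a suspicion, which wells without added salt would settle. Include those as 100% killing, and run KCl, NaCl and choline chloride in doublings from about 1.5 to 50 mM, with parasite-free blanks throughout. Add potassium sulfate at half the molarity. Then compare the concentrations that halve killing. If protection is selective, both potassium salts should get there at similar potassium levels, reliably below those needed for sodium or choline.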